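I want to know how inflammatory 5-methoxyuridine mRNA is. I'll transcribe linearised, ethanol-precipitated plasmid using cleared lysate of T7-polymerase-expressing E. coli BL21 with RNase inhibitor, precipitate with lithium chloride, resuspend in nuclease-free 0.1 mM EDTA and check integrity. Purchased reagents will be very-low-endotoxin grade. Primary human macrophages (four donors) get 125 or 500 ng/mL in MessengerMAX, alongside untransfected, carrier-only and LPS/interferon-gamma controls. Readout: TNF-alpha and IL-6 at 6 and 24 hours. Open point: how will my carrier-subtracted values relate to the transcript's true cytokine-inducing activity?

I'll start with what the macrophage actually receives. The transcript is made in cleared BL21 lysate, which is rich in lipopolysaccharide (LPS) and outer-membrane fragments. Lithium chloride removes most nucleotides and much protein, but LPS aggregates can follow the RNA into the pellet. Low-endotoxin purchased reagents do nothing about this source, and an integrity check won't reveal it.

Within minutes of dosing, the cell encounters that LPS through CD14 and TLR4. Within about an hour it is making TNF-alpha, with IL-6 following, while the mRNA is still being delivered. By 6 hours I am measuring an already activated cell, and by 24 hours feedback and tolerance have also altered its response to RNA.

Would enough carry over? Roughly 10 to 100 pg/mL of LPS can stimulate these cells, which at 500 ng/mL RNA is only 0.002 to 0.02% contamination by mass. I'd roughly expect micrograms of LPS in a reaction yielding 100 micrograms of RNA, so even 99% removal could leave an active dose.

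The cell then meets a second stimulus in its endosomes. Lithium chloride also precipitates bacterial RNA from the lysate, and MessengerMAX delivers this unmodified RNA to sensors including TLR8. Even a modest fraction could matter beside a 5-methoxyuridine transcript, which should be fairly quiet. Carrier-only wells contain neither contaminant, so subtraction removes neither.

I therefore expect your values to overstate the transcript's activity, probably greatly, and they may mostly reflect bacterial material. I'd transcribe with purified, low-endotoxin T7 polymerase and endotoxin-free template, remove double-stranded RNA, and measure endotoxin in the final preparation. A template-free lysate reaction processed identically, plus RNA without carrier and TLR4 blockade, would expose the contamination, but I wouldn't subtract these as a correction because the responses need not be additive.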